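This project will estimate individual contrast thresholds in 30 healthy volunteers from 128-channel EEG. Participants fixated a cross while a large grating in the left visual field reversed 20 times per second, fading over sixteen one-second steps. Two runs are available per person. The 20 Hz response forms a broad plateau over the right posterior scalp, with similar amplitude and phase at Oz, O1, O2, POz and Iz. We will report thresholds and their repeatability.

We will use the conventional whole-head average reference. A small occipital reference is useful when a response peaks compactly at Oz, because subtracting the neighbors then cancels shared background while sparing much of the signal. Our response is broad and lateralized, and it is nearly equal across those five sites. Their mean would therefore remove almost all the response at Oz and subtract from the plateau as well.

After repairing bad channels and referencing, we will average trials in the time domain for each step and extract the 20 Hz Fourier amplitude. The noise estimate will use six bins per side, omitting 19 and 21 Hz. Each z-score will equal the response amplitude minus the noise mean, divided by the noise standard deviation.

For each volunteer, we will retain the one electrode with the greatest mean z over the eight highest contrasts. Reading from high to low contrast, threshold will be the last nonsignificant step for which at least three of the previous four exceed 2.33. We will report failed estimates and between-run ICC(3,1), with intervals from bootstrapping participants.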